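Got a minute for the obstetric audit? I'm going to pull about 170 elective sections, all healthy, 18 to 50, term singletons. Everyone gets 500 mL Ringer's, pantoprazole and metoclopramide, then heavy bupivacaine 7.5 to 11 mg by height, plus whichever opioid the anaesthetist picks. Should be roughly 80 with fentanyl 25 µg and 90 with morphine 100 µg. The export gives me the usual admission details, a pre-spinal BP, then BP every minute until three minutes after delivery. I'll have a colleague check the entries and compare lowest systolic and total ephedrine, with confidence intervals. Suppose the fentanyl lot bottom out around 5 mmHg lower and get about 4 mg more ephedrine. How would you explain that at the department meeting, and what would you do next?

The timing of your recordings matters here. Fentanyl is lipophilic and acts within about five to ten minutes, reinforcing the bupivacaine block and plausibly reducing sympathetic drive. Intrathecal morphine takes roughly 30 to 60 minutes, so it will have done little by delivery. The Ringer's, pantoprazole and metoclopramide are common to both groups, so even metoclopramide's brief pressure dip shouldn't separate them.

Could the fentanyl patients simply be different? Age, BMI and starting pressure all affect hypotension, but these are healthy elective cases, and opioid choice is probably mostly habit. Explaining a 5 mmHg lower nadir would take a baseline gap of roughly 10 mmHg, which is unlikely and would show in your export. Habit does raise the question of who gave the anaesthetic. However, someone generous with ephedrine should produce higher nadirs, so lower pressure despite more ephedrine suggests a real haemodynamic difference, though injection technique could contribute.

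The opioid also dilutes the injectate. Fentanyl usually adds 0.5 mL, whereas morphine may add only 0.1 to 0.2 mL, depending on your preparation. Both mixtures remain clearly hyperbaric, and at a given bupivacaine dose such a small volume change usually has little effect on spread, so I would rank this as minor.

At the meeting, I'd say that fentanyl was associated with modestly more early hypotension, amounting to about one extra ephedrine bolus, most plausibly because it takes effect while the block is developing. Show the confidence intervals before and after adjustment for baseline pressure, age, BMI and bupivacaine dose, adding anaesthetist and spinal-to-delivery time if you can retrieve them. I wouldn't change opioid on this alone, since the audit doesn't capture analgesia or morphine's later effects. Next, review vasopressor prophylaxis for everyone and, if the difference matters to the department, run a randomised comparison with equal injectate volumes, recorded block heights and a fixed vasopressor rule.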